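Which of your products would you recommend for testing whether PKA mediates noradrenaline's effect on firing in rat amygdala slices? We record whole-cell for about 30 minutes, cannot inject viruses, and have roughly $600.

I'd choose PKI (6-22) amide, at about 10 μM in the pipette solution. It is selective for PKA and confines inhibition to the recorded neuron. Allow 10 to 15 minutes after break-in before applying noradrenaline, and interleave peptide-free controls with the same delay, since dialysis alone can weaken the response. Buy the non-myristoylated form and freeze single-use aliquots.

Add forskolin (10 μM in the bath) to check that PKI blocks a cAMP-driven response in your cells. Small packs of both should fit within $600, though check current prices.

If the response washes out too quickly, preincubate with membrane-permeable Rp-8-Br-cAMPS (50 to 100 μM) instead, bearing in mind that bath use costs more. I wouldn't rely on H-89, which also affects other kinases, ion channels and β-adrenoceptors.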